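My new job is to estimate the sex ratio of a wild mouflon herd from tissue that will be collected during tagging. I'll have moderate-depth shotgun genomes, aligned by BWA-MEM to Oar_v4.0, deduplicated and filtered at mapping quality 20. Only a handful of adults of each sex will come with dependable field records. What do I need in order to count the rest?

I need Rx: X reads per base over the autosomal mean. This pipeline puts ewes around 0.75 and rams just above 0.4, possibly through assembly gaps or filtered-out X reads. Demanding the human 0.80 would drop typical ewes and tilt my count towards males.

So I'll plot the recorded adults first. If they sit that low, I'll try XX for Rx − 1.96 × SE > 0.65 and XY for Rx + 1.96 × SE < 0.50, where SE is the standard deviation of the 26 X-to-autosome ratios over √26. Provided those adults come out right, I'll count the herd that way and list undetermined animals separately.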